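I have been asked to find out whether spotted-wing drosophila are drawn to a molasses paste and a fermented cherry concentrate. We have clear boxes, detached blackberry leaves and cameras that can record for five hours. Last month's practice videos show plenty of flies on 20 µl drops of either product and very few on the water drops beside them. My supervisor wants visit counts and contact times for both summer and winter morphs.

Those videos cannot tell me whether the ingredients matter. Flies can visit plain agar several times as often as water, sometimes about as often as bait. Topping up the water may not help, since the gap can appear before it dries.

I need a persistent blank with no food value. I will dissolve agar in water by heating, add nothing else, and dispense 20 µl drops, warm but not scalding. I will try 1–2%, an unvalidated starting range, checking without flies that the drops stay raised for five hours.

Each box gets two drops on opposite leaflets, sides randomised, plus separate drinking water. For each morph I will run each bait against agar, agar against water, and molasses against cherry. I will note drying times and keep scoring dried spots.

With boxes as replicates, I will compare visits by paired test, model contact time separately, and report bait-to-agar ratios with confidence intervals, keeping pairings apart. Then I will repeat this for the period before drying.

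If agar beats water and molasses does not beat agar, I have not shown that its ingredients attract.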